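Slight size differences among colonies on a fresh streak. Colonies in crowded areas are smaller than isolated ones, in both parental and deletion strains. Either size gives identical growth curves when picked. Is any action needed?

No action is needed. Crowded colonies compete for the nutrients in the surrounding agar, so they stay smaller than isolated ones. You see the same pattern in the parental and deletion strains, and both sizes give identical growth curves, so the difference comes from position on the plate rather than anything heritable.

Carry on picking well-isolated colonies of typical size, simply because they are the most likely to have come from a single cell. There is no reason to restreak or replace your stocks. If you ever want to compare colony size between strains, spread about 50 to 100 cells per plate so that the spacing is similar.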